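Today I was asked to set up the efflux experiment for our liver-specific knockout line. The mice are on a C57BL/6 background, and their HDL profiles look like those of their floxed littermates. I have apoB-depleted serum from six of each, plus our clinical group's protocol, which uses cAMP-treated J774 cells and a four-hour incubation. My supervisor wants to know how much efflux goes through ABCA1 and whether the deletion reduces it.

What size of signal am I chasing? The clinical group sees a substantial ABCA1 contribution because they use human serum. If I borrow their expectation, I could be severalfold too high. My mice will probably give totals of 10-12%, with just 0-2 percentage points from ABCA1. I'll budget for one point, which makes a 50% reduction worth only half a point.

That means every serum needs wells without cAMP too. After removing each condition's serum-free background, I'll subtract uninduced from induced efflux. The standard error is sqrt(s1²/n1 + s2²/n2), where s is the standard deviation and n the well count. If s is 0.5, triplicates leave about 0.4 points of uncertainty for each animal, so six mice per genotype may be too few.

I'd better pilot a few sera before fixing well and mouse numbers, especially as the one-point figure hasn't been widely confirmed. I'll include lipid-free apoA-I, whose efflux should climb severalfold with cAMP, so that I can tell a small serum response from failed induction.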